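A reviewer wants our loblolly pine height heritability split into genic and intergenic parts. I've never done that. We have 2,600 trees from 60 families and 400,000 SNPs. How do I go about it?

Fit a mixed model with two genomic relationship matrices, one from genic SNPs and one from intergenic SNPs, and estimate both variances together by REML.

1. Filter the SNPs, typically for call rate above 90% and minor allele frequency above 0.01.
2. Classify them with bedtools, using the annotation for the assembly they were called against. Define genic as the gene body including introns, and try adding 2 to 5 kb flanks as a sensitivity check.
3. Build each matrix in GCTA using --extract and --make-grm. Pine scaffold names may need recoding to a dummy chromosome.
4. Fit both using --reml and --mgrm, with site, block and age as appropriate, plus a few principal components if there is provenance structure. ASReml-R or sommer is better if you need spatial terms or random plot and full-sib family effects.
5. Report each component's heritability and standard error, and compare the genic share of genetic variance with the genic share of SNPs. Their ratio is the enrichment.
6. Test against the model with one matrix from all SNPs, using a likelihood ratio test with one degree of freedom. This asks whether variance per SNP differs between classes.

The catch is that with 60 families, relatives share long chromosome segments, so both matrices will describe much the same relationships. Correlate their off-diagonals before fitting. Above roughly 0.95, expect large standard errors or one component stuck at zero. A useful benchmark is to repeat the analysis on 100 or so random splits matched for SNP number and allele frequency. If the real split falls within that range, report the estimates and tell the reviewer that this design can't distinguish the classes, which is a legitimate answer.

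Check where your SNPs came from, too. If it was exome capture, many supposedly intergenic markers will lie beside genes or within unannotated ones, especially in a fragmented pine assembly, so describe them as outside annotated genes.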